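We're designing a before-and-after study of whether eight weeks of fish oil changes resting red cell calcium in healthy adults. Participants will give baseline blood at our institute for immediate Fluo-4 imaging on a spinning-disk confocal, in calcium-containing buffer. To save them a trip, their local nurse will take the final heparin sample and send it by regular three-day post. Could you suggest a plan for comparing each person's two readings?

Only your final samples spend days at room temperature. In heparin or EDTA, that wait brightens healthy red cells' resting Fluo-4 signal, which could mimic a supplement effect. Whether calcium or dye behavior is responsible remains open.

Draw both visits into citrate-phosphate-dextrose-adenine (CPDA), hold at 4°C, and image after matching delays under 72 hours. The evidence comes from simulated shipping and varies by laboratory, so check posted against fresh blood from the same people in one confocal session. Proceed if discrepancies are minor beside your expected change. Otherwise, bring participants back.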